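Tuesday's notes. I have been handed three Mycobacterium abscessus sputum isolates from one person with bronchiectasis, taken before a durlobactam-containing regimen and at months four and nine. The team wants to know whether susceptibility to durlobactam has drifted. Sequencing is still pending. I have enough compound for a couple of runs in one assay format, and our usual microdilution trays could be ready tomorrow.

I should spend the compound on agar dilution. The trays are tempting, but what would I learn if all three read 4 or 8 mg/L? An isolate that has lost PonA1 can give exactly that reading while growing on agar at 128 mg/L. I could not tell stability from substantial resistance.

So I need 48-well plates of Middlebrook 7H10, with twofold steps from 1 through 128 mg/L and wells without drug. I will adjust the three isolates and the type strain to OD600 0.05, spot 15 µL, and incubate them together for five days at 37 °C. I must settle how to score haze before looking. The type strain should stop growing at about 8 mg/L.

Then I divide each follow-up MIC by the pretreatment MIC. Anything fourfold or higher needs to recur in my second run, from fresh cultures.

When the genomes arrive, I will check relatedness and ponA1, though an intact gene will not overrule a shift. I can report reduced susceptibility, but nobody knows yet what that means for this patient's regimen.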